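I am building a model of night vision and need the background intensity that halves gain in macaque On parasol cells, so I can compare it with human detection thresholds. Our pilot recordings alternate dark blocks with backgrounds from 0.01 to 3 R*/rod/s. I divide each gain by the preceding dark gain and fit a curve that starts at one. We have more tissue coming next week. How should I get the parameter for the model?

Fix the denominator first, because it can bias your halving intensity. Dark gain is nonlinear, sits slightly below maximum and can rise after light that bleaches almost nothing. Your alternating blocks therefore provide neither a constant scale nor proof of stability.

Next week, complete the dark flashes first, then bracket every test with identical flashes on roughly 0.05 R*/rod/s. Keep periods where that reference holds steady. Fit unnormalized gain against background I using G = Gmax/(1 + I/I0), leaving Gmax free, and give your model I0. Refit the pilot likewise, but treat it as provisional.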